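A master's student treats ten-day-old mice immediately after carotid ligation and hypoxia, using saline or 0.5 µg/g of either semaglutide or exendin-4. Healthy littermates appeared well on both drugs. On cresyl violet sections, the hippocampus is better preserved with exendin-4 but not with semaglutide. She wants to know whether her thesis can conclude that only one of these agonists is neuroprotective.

**What might her conclusion overlook?**

Semaglutide at this dose can cause rapid, lasting hypoglycaemia and deaths where exendin-4 does not. Low glucose aggravates brain damage, probably concealing protection.

**What should she measure?**

She needs deaths and blood glucose for each group, sampling before treatment and after 30 minutes, 2 hours and 24 hours. The pups must be injured, because tolerance in healthy animals may not transfer.

**What follows if glucose is low?**

She should retest saline and semaglutide at 0.5 and 0.25 µg/g, each with and without 2 mg/g oral glucose, verifying that supplemented pups regain normal levels.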